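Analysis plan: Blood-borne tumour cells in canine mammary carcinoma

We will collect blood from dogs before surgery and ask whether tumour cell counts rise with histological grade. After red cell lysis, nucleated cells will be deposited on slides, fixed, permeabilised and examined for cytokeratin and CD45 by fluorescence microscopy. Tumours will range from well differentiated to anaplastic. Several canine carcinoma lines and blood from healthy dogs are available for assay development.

Counts will come from indirect staining, because anaplastic cells may contain little cytokeratin. Even broad mixtures of direct conjugates can overlook most such cells, potentially hiding a rise with grade. We will use unlabelled, dog-reactive mouse IgG1 cytokeratin primaries, amplified with a bright, cross-adsorbed anti-mouse IgG1 secondary. The canine CD45 antibody must be of another subclass and unrecognised by that secondary, keeping leukocytes out of the cytokeratin channel. Performance in dogs is uncertain, so we will set thresholds with healthy blood and our faintest line, then report its recovery as 100 × detected / spiked.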